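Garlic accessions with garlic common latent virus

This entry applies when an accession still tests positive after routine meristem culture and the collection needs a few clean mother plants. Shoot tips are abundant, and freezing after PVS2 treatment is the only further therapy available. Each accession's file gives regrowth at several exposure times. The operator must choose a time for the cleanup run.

1. Increase exposure far past the regrowth peak, in 15-minute steps, until about 3–5% of frozen tips produce shoots. Peak or moderately longer times probably spare infected cells, while short times sacrifice tips without curing them.
2. Treat several hundred tips for that time, because few will return.
3. Always freeze them, since prolonged soaking alone is unlikely to remove the virus.
4. Screen by RT-qPCR after three months and again after three greenhouse months. The target comes from sparse potato evidence and needs confirming in garlic.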